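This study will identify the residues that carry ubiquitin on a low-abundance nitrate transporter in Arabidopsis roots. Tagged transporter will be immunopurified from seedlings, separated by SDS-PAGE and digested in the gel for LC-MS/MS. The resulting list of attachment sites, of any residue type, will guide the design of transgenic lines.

Samples will be denatured in thiol-free SDS at room temperature, since conventional boiling with DTT can remove ubiquitin from serine or cysteine. Charged UbcH5c and its C85S variant will accompany them, and searches will allow +114.0429 Da on lysine, cysteine, serine and threonine.

Failure to localise either standard's site will trigger troubleshooting. Abundant standards tolerate even boiling, so passing will not exclude transporter losses. If only the transporter fails, we will test whether Arg-C Ultra and Lys-C (three hours, pH 5, 37 °C) recover a site. Linkages will be assigned only from localising fragments.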